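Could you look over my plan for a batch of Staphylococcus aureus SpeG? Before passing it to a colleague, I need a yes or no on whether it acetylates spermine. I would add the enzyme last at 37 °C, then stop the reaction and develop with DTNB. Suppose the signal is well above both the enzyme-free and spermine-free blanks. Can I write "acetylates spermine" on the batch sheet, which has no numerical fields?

Yes, that result would support the statement.

The setup would deserve more attention if you were quoting turnover, half-saturation or cooperativity. Staphylococcal SpeG appears over a thousand times more efficient when it meets polyamine beforehand and is assayed with detergent, at a lower temperature, with less enzyme and more acetyl-CoA. Its spermine curve also loses its sigmoidal shape. Nobody has established which of those changes is responsible.

Your sheet, however, asks only whether the reaction occurs, and the enzyme is active under both protocols. A clear positive answers that question even if other conditions would give a faster rate.

Run the complete reaction beside your two blanks, and stop and develop them all alike. The enzyme-free blank accounts for background from the reagents. The spermine-free blank accounts for thiols in the protein preparation and any CoA released without the acceptor. Note the temperature and order of addition in your notebook as usual.

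If the complete reaction stands clearly above both, write "acetylates spermine" and hand over the batch.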